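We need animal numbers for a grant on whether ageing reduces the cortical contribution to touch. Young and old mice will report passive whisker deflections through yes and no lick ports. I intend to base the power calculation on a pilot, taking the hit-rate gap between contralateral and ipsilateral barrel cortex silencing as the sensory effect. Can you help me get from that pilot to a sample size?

Silencing one barrel cortex shifts the answer a mouse favours, toward "no" when contralateral and toward "yes" when ipsilateral. Silencing both largely cancels this. Your gap would therefore overstate the sensory effect and could leave the study underpowered.

Outcomes differ among labs, so have your pilot compare each side with interleaved laser-off trials, including stimulus-free ones. If ipsilateral reports shift, add a bilateral condition and check for cancellation. Do not fix animal numbers from the gap; wait until the pilot has separated bias from sensitivity.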